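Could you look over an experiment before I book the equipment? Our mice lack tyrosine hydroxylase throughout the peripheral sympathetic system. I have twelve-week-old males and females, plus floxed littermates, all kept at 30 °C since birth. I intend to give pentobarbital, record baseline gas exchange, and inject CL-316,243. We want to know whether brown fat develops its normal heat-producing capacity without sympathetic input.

You could end up reporting a severe defect in perfectly functional fat. CL bypasses the nerves, but the heart and lungs must still supply extra oxygen, and your mutants probably cannot compensate for anesthetic depression. Matching doses won't fix that. The mechanism is unproven and the evidence narrow, so test both animal and tissue.

Above all, keep them awake. Give each mouse 90 minutes alone in a 33 °C calorimeter, then inject saline to see its handling response. After a settling period common to all mice, give 1 mg/kg CL subcutaneously and record for three hours. Average expenditure over about minutes 40–180, avoiding injection spikes, and deduct the settled baseline. Model that difference as `genotype * sex + body mass`, compare within sexes, and check whether movement explains any gap.

Next, run collagenase-digested brown fat from both genotypes side by side, repeating with chambers swapped. Record basal respiration, then add CL (1.25 µM), oligomycin (1 µM) and FCCP (10 µM) successively. Report basal and basal-normalized rates, depot weight, UCP1 and respiratory chain proteins. If these are normal, a lingering deficit points outside brown fat.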